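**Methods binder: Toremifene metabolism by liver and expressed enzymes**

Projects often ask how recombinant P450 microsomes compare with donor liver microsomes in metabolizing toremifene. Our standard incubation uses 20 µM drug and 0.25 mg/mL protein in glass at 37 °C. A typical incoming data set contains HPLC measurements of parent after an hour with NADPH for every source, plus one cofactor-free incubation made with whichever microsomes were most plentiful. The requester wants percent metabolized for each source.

1. Identify which source supplied the control. For any other source lacking metabolite data, report only parent recovery and "fraction metabolized undetermined." Give no interim estimate. Background loss of hydrophobic drugs can vary by tens of points between preparations despite matched protein and glass, so borrowing can manufacture the whole result.
2. Repeat every source with and without NADPH, in replicate. The variation is poorly documented and must be measured locally. Include a microsome-free blank for handling loss and non-expressing microsomes with NADPH for host activity.
3. Sample at zero and several early times, extracting identically. Compare measured with added drug to expose immediate loss.
4. Calculate each source's depletion as 100 × (its parent without NADPH − its parent with NADPH) / starting parent. Differences within scatter are unresolved.
5. When background or scatter rivals depletion, quantify products against authentic standards and use 100 × summed background-corrected product moles / starting parent moles. This is a minimum, because products can escape detection.
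6. Compare rates only during linear product formation, since sources can plateau at different times.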